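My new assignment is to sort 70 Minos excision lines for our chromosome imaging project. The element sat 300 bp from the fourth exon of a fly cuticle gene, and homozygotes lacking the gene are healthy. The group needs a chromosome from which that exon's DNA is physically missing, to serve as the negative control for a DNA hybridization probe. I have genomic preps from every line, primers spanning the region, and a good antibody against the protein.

A rushed answer would count any shortened band as success, although the deletion might run away from the exon or remove only part of the probe's target. I will need the breakpoints.

Should I stain everything first, since the antibody is there? That matters when the goal is loss of function. An excision line can lack protein while its exons and PCR product look normal, so sorting by size can throw away a useful allele. But this group needs the DNA itself to be gone. A line that makes no protein and retains the exon would still bind the probe, so losing it costs this project nothing. PCR measures the property we want.

I will go ahead with the ordinary screen. I will amplify across the region beside parental DNA and pick out the shortened products. Where nothing amplifies, I will check the prep with an unrelated primer pair and then move the primers outward. Finally, I will sequence the junctions and keep a line that lacks the entire probe target.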